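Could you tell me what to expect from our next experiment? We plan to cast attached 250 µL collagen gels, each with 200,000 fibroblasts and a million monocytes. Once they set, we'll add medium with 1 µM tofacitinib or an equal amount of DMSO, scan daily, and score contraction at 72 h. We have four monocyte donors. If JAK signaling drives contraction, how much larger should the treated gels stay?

The usual worry would be the solvent, but your controls receive just as much DMSO, so that is covered.

I'm more concerned that you treat once, two days before these gels begin to move. When a response develops in stages, the cells that meet an inhibitor may be in quite a different state from those that later do the work. An opening dose therefore tests one schedule, and can miss a pathway on which the response depends.

Your treated gels will probably shrink about as much as the controls, and you would be tempted to dismiss JAK wrongly. In this co-culture, 1 µM tofacitinib given at 0 h leaves contraction intact, yet largely prevents it when given at 24 h. The TGF-β receptor inhibitor SB-505124 does the reverse. Nobody knows why early tofacitinib fails, so don't count on topping it up. The evidence covers few donors and times, which makes 24 h a starting point.

Test the addition time directly. Cast without drug, and give each donor triplicate vehicle, early and delayed gels. With 750 µL of medium over each gel, 10 µL of 100 µM tofacitinib gives about 1 µM. Dose the early arm at 0 h and the delayed arm at 24 h, into the existing medium, giving the other arms vehicle each time. Check that the controls haven't started contracting by the second addition, and make delayed versus vehicle your primary comparison.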